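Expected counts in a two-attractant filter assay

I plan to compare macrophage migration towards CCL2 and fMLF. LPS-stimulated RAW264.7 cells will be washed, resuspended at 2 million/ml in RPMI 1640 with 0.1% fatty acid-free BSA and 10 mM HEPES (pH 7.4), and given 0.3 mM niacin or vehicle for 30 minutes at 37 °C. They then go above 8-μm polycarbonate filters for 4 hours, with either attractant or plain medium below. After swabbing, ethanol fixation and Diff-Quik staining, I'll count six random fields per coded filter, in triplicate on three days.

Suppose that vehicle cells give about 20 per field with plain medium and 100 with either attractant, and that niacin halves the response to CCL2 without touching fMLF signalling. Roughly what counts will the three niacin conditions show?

The straightforward expectation is about 20 cells per field with plain medium, 60 with CCL2 and 100 with fMLF. The response to an attractant is the migration above background, here 100 minus 20, or 80 cells. Halving that leaves 40, which sits on top of the 20 that cross anyway.

These numbers would be too high if niacin also killed the cells or made them generally sluggish, because fewer would then cross whatever lay below the filter. To matter, it would have to disable a sizeable share of them within about four and a half hours. That is unlikely. Niacin is a vitamin that cultured cells generally tolerate into the millimolar range, and 0.3 mM of the acid is too little to shift the pH much against 10 mM HEPES and the medium's bicarbonate. The design would also expose any general impairment, since the same treated suspension goes into all three conditions. Toxicity sufficient to cut the CCL2 count from 100 to 60 would bring fMLF down to about 60 too, and background to about 12.

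The simple prediction therefore holds. Allowing for ordinary scatter between fields and days, **expect roughly 20 cells per field with plain medium, 60 with CCL2 and 100 with fMLF**. The CCL2 result is a 40% fall in the raw count and a 50% fall in the attractant-dependent response.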